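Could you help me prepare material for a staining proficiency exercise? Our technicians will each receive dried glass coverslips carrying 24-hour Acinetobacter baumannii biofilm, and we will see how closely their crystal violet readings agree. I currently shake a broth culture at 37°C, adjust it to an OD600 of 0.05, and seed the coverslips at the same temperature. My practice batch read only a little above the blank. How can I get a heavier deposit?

Grow the starter without shaking. Its history carries through dilution, so a shaken culture leaves much less biofilm on glass at 24 hours even when the starting OD is identical. Inoculate low-salt LB with a fresh colony and let it stand at 37°C for about 24 hours. Then mix, dilute straight to 0.05, and seed your coverslips, with no shaken subculture in between. How much your strain will gain is not established, so stain coverslips from three independent static starters and three equally old shaken ones before preparing the full set.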